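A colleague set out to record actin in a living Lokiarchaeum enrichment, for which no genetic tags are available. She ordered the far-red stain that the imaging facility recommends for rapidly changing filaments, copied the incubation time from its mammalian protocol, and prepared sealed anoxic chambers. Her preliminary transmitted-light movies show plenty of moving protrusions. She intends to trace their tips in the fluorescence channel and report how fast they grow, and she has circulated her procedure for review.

Choosing the best probe for fast eukaryotic actin is the customary move, but that reputation does not predict labelling in Lokiarchaeum. FastAct_X and SiR-actin barely stain Ca. Lokiarchaeum ossiferum, so she could end up filming nearly dark cells that contain plenty of actin.

The most important correction is the purchase. She needs the original SPY650-FastAct, with no X suffix, which labels both cell bodies and moving protrusions. She should dilute it 1:1,000 into the culture, seal the uncoated glass chamber anaerobically, and wait at least three hours. These are working conditions, and shorter mammalian incubations have not been validated here. She can then film under anoxic gas near 22 °C, exciting at 640 nm every 10–30 seconds.

Her analysis also needs changing, because FastAct cuts protrusion growth speed by about half. Fluorescence should tell her where actin lies, while reported native speeds should come from phase contrast movies of unstained cells from the same culture. The size of the slowdown is thinly supported, so she should calculate her own stained-to-unstained speed ratio.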